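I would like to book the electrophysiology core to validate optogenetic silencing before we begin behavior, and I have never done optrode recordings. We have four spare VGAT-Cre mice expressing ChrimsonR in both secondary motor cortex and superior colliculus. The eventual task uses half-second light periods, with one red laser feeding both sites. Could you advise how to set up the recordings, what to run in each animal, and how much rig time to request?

Request five full days: one for setup with core staff and one per mouse. Ask for acute, awake, head-fixed recordings, since anesthesia changes inhibition. Calibrate pulse rate at each site, because trains that are too fast can leave inhibition lingering into the next epoch.

1. Match expression time to the behavioral cohort, allowing at least three to four weeks. Fit headplates a week ahead, habituate, and make craniotomies the day before.
2. Use a silicon probe with a 200 µm fiber within about 300 µm, matching your planned implants. Measure each laser branch, and provide separate shutters.
3. Record both sites in every mouse, alternating the order. Deliver 500 ms of 2 ms, 2 mW pulses at 5, 10, 20 and 40 Hz, with 30 interleaved trials each, 5 to 10 seconds apart. Cortex may need only 10 Hz and colliculus 20 Hz, depending on expression.
4. Choose the lowest rate that nearly silences units that aren't directly activated, including between pulses, and check for prompt recovery over two seconds. If none works, vary pulse width and power (0.5 to 10 mW). The sites may need separate attenuation.
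5. Illuminate each site alone and both together, because red light spreads far and the areas interact. With one laser, use the lower rate for both together and its single-site comparisons, reporting any partial silencing. Try a 100 ms offset ramp for rebound.
6. Coat the probe with DiO or DiD, avoiding your reporter's color, and confirm tracks and expression.

Test the light on the probe in saline first, since artifacts can mimic spikes. Watch for evoked movements too: collicular GABAergic cells also project outward, so if activation causes movement, consider an inhibitory opsin in excitatory cells there.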